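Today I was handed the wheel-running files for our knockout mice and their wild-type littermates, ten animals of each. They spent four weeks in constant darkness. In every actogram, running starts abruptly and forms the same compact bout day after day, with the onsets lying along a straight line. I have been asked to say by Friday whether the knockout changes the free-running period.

My first instinct is to regress onset time on cycle number and compare genotypes. Could my choice of marker decide the answer? That happens with a few weak cycles, where a changing waveform pulls peaks, troughs, and crossings apart and can reverse an apparent effect. I would then compare several estimators before naming a direction.

Here I have four weeks of sharp, unchanging bouts, so other markers would follow the same slope. I will use the onsets, obtain one period per mouse, and report the genotype difference with a confidence interval.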